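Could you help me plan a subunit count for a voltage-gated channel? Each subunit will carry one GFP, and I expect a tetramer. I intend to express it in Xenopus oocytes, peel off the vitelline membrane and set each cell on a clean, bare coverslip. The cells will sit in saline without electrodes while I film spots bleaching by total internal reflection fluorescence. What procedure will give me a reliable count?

Get expression low enough that the spots are well separated. Two channels in one spot look like a larger complex, so density matters more than anything else here.

Your bare coverslips are fine. They cause trouble when you step the voltage of a peeled oocyte and time the response of its underside, which charges slowly against glass. That experiment calls for a polyethylenimine coating. You are counting bleaching events without controlling voltage, so clamp speed cannot affect your answer.

1. Inject a range of RNA amounts, and choose the dose and incubation time that give sparse spots. Keep some uninjected oocytes to show you the background.
2. Shrink each oocyte briefly in hypertonic solution and remove the vitelline membrane with fine forceps. Keep the peeled cell submerged, since it is fragile.
3. Lower it onto the clean glass in saline and let it settle.
4. Focus with as little light as possible, because any GFP bleached before the movie starts is lost from the count.
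5. Record at constant power until nearly all the spots have gone dark. Choose a power and frame rate that separate successive drops in brightness.
6. Select isolated, stationary spots, subtract local background and count the downward steps. Apply the same rejection rules to every trace.
7. Collect counts from several oocytes and fit a binomial distribution. For n subunits, each visible with probability p, the chance of k steps is C(n,k) × p^k × (1 − p)^(n − k). Divide by 1 − (1 − p)^n, since wholly dark channels are never seen.
8. Estimate p from a control of known subunit number, and compare candidate values of n. A tetramer will often show fewer than four steps because some GFP is dark.

Go ahead on bare glass, and report the subunit number that best explains the whole distribution.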